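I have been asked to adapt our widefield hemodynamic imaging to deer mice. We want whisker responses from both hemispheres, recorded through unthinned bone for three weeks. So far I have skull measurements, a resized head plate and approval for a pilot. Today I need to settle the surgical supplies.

I need time to fix mistakes. Superglue and dental methacrylate set unprompted, often leaving permanent blind spots, so I'll order the optical adhesive NOA61. I'll put a drop on dry bone, add a coverslip, top up from the sides and chase out all bubbles before UV curing with the eyes covered.

I'll skip EDTA, which doesn't measurably reveal more vessels, and urea/detergent, whose clearing usually fades within weeks. Results are mixed even in laboratory mice, so I'll photograph the pilot windows weekly to see whether this suits our species.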